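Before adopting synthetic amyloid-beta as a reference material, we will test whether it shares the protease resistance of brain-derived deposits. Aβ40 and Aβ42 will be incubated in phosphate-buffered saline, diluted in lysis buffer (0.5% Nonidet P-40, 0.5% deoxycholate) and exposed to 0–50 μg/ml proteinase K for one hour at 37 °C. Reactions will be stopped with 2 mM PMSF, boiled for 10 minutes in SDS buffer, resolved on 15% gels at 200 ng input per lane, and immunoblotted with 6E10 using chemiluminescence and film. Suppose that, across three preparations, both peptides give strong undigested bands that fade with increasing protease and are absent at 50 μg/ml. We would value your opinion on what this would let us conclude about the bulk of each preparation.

Proteinase K readily cuts exposed peptide, while tightly packed aggregates protect it. Boiling in SDS then releases surviving Aβ for detection by 6E10, so the assay scores resistance as retention of peptide carrying its N-terminal epitope.

A few resistant aggregates could escape detection, but to alter a conclusion about the bulk they would have to make up much of the sample. Chemiluminescent blotting with 6E10 typically detects roughly a few nanograms. Against a 200 ng input giving a strong band, even a 10 ng limit would conceal only about 5%. A trace like that could matter for seeding, but it does not change how most of the material behaves.

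Dose-dependent loss in all three preparations would therefore support the conclusion that the bulk of both Aβ40 and Aβ42 is proteinase K sensitive by this assay, with at most a few percent surviving intact at 50 μg/ml. As prepared, neither would be a suitable reference for brain-derived material that retains its signal under the same digestion.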